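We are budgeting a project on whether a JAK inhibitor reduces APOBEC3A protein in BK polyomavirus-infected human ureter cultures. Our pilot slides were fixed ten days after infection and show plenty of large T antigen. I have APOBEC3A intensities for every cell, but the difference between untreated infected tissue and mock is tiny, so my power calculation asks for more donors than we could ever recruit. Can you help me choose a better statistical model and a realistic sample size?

Intensities like these arise when urothelium is fixed after viral proteins appear but before the tissue responds. APOBEC3 can remain nearly undetectable through day 14, becoming evident when infected cells turn lytic and are extruded. Your pilot therefore probably describes background, leaving the inhibitor nothing to reduce, and no model can repair that.

Run a new pilot fixed at about day 21, with infected and mock pieces from each donor. That timing is only loosely established, so confirm inclusions and apical loss of VP1-positive cells. Co-stain APOBEC3A and VP1 at several levels with a positive control. Score infected, neighbouring and distant cells separately, making the virus-negative neighbours your main endpoint, since most signal lies there.

Once induction is clear, pilot paired vehicle and inhibitor pieces. For 80% power at two-sided 5% significance, you need roughly 7.85 × (s/d)² + 2 donors, where s is the standard deviation of the within-donor differences and d is the smallest reduction worth detecting. Record infection and extrusion in both arms, in case the drug changes either.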